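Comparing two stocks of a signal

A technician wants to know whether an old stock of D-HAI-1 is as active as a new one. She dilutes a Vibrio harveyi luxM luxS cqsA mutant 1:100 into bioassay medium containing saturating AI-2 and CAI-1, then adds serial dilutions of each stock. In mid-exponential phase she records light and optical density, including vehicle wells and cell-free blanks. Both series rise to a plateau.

Interpretation begins with an inventory of the signals present at the reading. Trouble arises when HAI-1 is effectively alone, as in freshly diluted luxM luxS cells. The unoccupied receptors then keep the shared relay phosphorylated, and HAI-1 may yield only a thousandth of the light that AI-2 does, despite being able to double a low-dose AI-2 response. In overnight readings, accumulated CAI-1 may conceal that weakness.

Here the medium saturates both partner receptors, and the cells cannot make additional CAI-1. HAI-1 supplies the last missing input against a fixed background, so the ordinary dose-response comparison applies.

Subtract the blank from each light reading and divide by optical density. Plot these values against the logarithm of nominal concentration, fit a sigmoid to each series, and find the concentration giving half the maximal rise, the EC50. Provided that slopes and plateaus agree, the old stock's relative activity is EC50(new) divided by EC50(old).

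Reports of signal strength vary among laboratories, so confirm the working range and the result with an independent culture.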